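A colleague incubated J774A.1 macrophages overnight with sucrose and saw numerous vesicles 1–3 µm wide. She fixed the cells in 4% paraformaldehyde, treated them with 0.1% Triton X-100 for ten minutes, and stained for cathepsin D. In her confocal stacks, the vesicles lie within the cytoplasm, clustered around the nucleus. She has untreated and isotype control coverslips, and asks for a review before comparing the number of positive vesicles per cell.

A hasty verdict that her detergent had washed the vesicles away would be wrong, and would send her back to repeat sound work.

That concern applies to large extracellular vesicles perched on the outside of fixed macrophages. They can detach in just 0.01% SDS plus 0.004% Triton, leaving the parent cells behind. Staining their contents calls for 0.0015% SDS plus 0.0006% Triton, and even then something like half may be lost.

Her vesicles, however, are inside the cells. They are surrounded by crosslinked cytoplasm and have no exposed surface attachment to break. Her antibody must cross both the plasma membrane and the vesicle membrane, so routine permeabilization is appropriate. A trace of detergent might simply leave them unstained.

She should proceed as planned and use the same steps for her replicates.

1. Fix in 4% paraformaldehyde in PBS for about 15 minutes at room temperature, and rinse.
2. Permeabilize in 0.1% Triton in PBS for ten minutes, then wash three times.
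3. Block with 5% serum for 30 minutes.
4. Incubate with the primary and then the secondary antibody for an hour apiece, washing after each, and counterstain with DAPI.
5. Acquire stacks through the full depth of the cells, keeping microscope settings constant.
6. Choose one size cutoff and one intensity threshold for all groups, using the isotype control to judge background.
7. Count positive vesicles within each cell outline, taking care to count an object only once when it spans several slices.
8. Average the counts per cell within each culture, and compare treated with untreated cells across independent cultures.

Her existing coverslips are suitable for this analysis. She can report the result as large cathepsin D-positive vesicles per cell, with no allowance for detachment.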